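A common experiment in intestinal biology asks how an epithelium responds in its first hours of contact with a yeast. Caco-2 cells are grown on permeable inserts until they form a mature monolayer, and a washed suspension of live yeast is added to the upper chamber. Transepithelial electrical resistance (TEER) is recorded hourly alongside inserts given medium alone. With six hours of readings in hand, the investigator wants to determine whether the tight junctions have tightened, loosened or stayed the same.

These readings cannot decide the matter. Live yeast, whether harmless or pathogenic, tend to raise TEER for about six hours, even while junctions are opening. A rise therefore shows neither tightening nor an intact barrier. Settling and multiplying yeast may add their own resistance, although this is unproven and metabolism could contribute. No correction factor is established, so measure the passage of a tracer instead.

1. Use TEER to qualify the monolayers before exposure.
2. Prepare medium controls, low and high doses such as 0.1 and 10 yeast per cell, and a harmless comparison yeast. A rise that grows with dose and crosses species suggests a nonspecific effect.
3. Add Lucifer Yellow apically at 1 mg/mL together with the yeast, and to the controls. Read basal fluorescence, F, at the start and hourly for at least seven hours, with 425 nm excitation and 540 nm emission.
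4. Since healthy monolayers also pass dye, calculate relative flux as 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Values reliably above 100 indicate leakage, and values reliably below it support tightening. Dye accumulates slowly, so treat an early null as inconclusive and choose the endpoint from a pilot.
5. Run a parallel cell-death assay, because leakage implicates junctions only if the cells remain intact.
6. Blot membrane-enriched extracts for ZO-1 and occludin at two, four and six hours. Stain ZO-1 for gaps, broadening or zigzag borders.
7. Test secreted products with sterile-filtered supernatant. TEER is suitable here, read immediately and about 90 minutes later against pH-matched medium.

When flux and proteins agree, trust them over TEER. With TEER alone, report any rise as a known nonspecific response and the junctions as undetermined.

This guidance rests on a few yeast species on Caco-2 cells without mucus or flow. It does not establish a bias with bacteria, discredit later TEER declines, or rule out true tightening by some strains.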